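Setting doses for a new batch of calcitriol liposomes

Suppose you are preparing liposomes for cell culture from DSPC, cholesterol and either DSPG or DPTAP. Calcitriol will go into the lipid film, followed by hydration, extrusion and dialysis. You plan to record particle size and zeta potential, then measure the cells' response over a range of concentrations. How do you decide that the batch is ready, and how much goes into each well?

Size and zeta readings come from the lipid particles, and they can look normal with hardly any drug present. These DSPC liposomes retain only about 2% of their calcitriol with either charged lipid, so dosing from the amount added delivers about a fiftieth of the target. DOPC brings retention to about 60% with little effect on either reading. Tight packing of DSPC may exclude the drug, or drug and lipid may be lost together, but the substitution helps regardless.

1. Use DOPC as the main phospholipid. Add 150 µg of calcitriol in ethanol to about 3 mg of total lipid, including cholesterol and the charged lipid, and dry to a film.

2. Hydrate and reserve a sample. Extrude the rest and dialyse overnight, with a 100 kDa cutoff, against 400 mL of 10 mM phosphate buffer at pH 7.4.

3. Assay both the reserved sample and the product, for example by reversed-phase chromatography at 252 nm. Loading (%) = 100 × concentration after dialysis ÷ concentration before extrusion. Even with DOPC, expect to lose nearly 40%.

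4. Measure lipid too, and calculate the stock volume and lipid needed for your highest dose. Keep the batch if the cultures tolerate both, even if it is an existing DSPC batch.

5. If either is excessive, remake a DSPC batch with DOPC. If it already contains DOPC, look for the missing drug by assaying the filter and dialysate.

6. Include free calcitriol and lipid-matched empty liposomes as controls.

7. Reassay stocks after storage and confirm the cell response after switching lipids. Better loading does not show that DOPC holds the drug in storage or medium, or that it is equally active at the same dose.

If your ratios or process differ, determine your own recovery. Accept the batch once it passes step 4, and calculate every well's addition from the measured calcitriol concentration.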